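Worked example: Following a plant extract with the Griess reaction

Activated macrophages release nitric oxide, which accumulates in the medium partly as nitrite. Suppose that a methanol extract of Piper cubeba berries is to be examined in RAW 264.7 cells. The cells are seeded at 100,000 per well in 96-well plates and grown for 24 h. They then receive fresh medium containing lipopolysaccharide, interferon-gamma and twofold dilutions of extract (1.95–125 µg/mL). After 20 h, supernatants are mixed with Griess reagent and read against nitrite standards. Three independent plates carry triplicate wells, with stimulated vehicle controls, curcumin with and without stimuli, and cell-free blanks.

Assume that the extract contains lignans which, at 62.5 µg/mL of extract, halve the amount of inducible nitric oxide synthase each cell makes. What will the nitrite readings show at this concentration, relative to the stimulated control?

The nitrite reading should fall to roughly half that of the stimulated control. Resting macrophages make very little nitric oxide, so nearly all the nitrite collected over 20 h comes from newly induced synthase. With enough arginine and cofactors, output roughly follows the amount of enzyme. If the control gave 40 µM after blank subtraction, for example, we would expect about 20 µM in the treated wells.

Could the extract also be killing cells? Dead macrophages make no nitric oxide, and the Griess reaction cannot distinguish fewer cells from less output per cell. Cell loss would have to be substantial and early to move the estimate far. Losing a tenth of the cells at the outset would give about 45% of control, whereas losing half would give about 25%. Nothing we have been told implies such a loss, and it could only deepen the fall. Someone working backwards from an unexplained drop would need a viability measurement to assign its cause, but here the reduction in enzyme per cell is given, and it is sufficient to lower nitrite with every cell alive.

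The expected reading at 62.5 µg/mL is therefore about 50% of the stimulated vehicle control, still well above the level from resting cells. Lower concentrations should give readings progressively closer to the control, placing the half-maximal inhibitory concentration near 62.5 µg/mL.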